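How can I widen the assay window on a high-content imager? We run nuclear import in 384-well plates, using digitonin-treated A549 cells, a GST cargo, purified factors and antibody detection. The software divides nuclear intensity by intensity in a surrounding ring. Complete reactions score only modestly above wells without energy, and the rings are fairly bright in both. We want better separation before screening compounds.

Add 0.01% Triton X-100 to the import reaction. Your rings probably contain cargo bound to residual cytoplasm, which compresses the ratios. This dose can reduce binding while nuclei keep importing. BSA at 1% is a slightly weaker alternative, and 0.1% may not do. The gain is unquantified, so devote a pilot plate to Triton, 1% BSA and neither. After the full incubation, apply anti-PARP without staining detergent. Nuclei should be negative except in control wells given 0.25% Triton. Check a cargo-sized dextran too, then screen with the cleanest mix that passes.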